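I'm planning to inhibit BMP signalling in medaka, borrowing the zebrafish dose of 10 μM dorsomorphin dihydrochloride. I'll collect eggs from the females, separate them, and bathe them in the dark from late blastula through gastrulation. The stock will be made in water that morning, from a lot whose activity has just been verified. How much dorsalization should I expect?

Most people would ask first whether the drug has gone off, but fresh stock from a verified lot answers that. I'm more interested in the layer between your bath and your cells. When a compound has to cross a covering, the dose inside may fall far below the dose supplied, and a sensitive animal can appear resistant.

Nematode researchers meet something similar. A fatty acid added to food can fail to rescue lipid-deficient worms while its methyl ester succeeds, possibly because the ester crosses membranes more easily.

Your embryos will be inside tough chorions, so I suspect you will see little dorsalization, and be tempted to think medaka depend less on BMP. In zebrafish, this water-dissolved salt at 10 μM from late blastula gives moderate dorsalization after dechorionation, but reportedly much less in intact eggs, probably through poor access. That is one laboratory's unquantified observation, and it cannot tell us the size of any effect in medaka.

I would dechorionate before dosing and keep intact siblings for comparison. Use an established medaka hatching-enzyme protocol, since the brief pronase treatment used for zebrafish won't suffice. Give both sets either 10 μM drug or water at the same stage, and score the frequency and severity of dorsalization. If the chorion interferes, the bare, treated embryos should respond most while the bare controls stay normal. In that case, remove chorions for all further experiments.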